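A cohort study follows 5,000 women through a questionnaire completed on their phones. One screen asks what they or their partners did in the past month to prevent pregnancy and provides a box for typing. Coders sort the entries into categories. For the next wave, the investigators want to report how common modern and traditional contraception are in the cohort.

A text box, like an interviewer's open question, captures only what a respondent volunteers. Careful coding cannot recover an implant she never mentioned. Such omissions can be substantial: naming implants and injectables doubles their reported use in some populations.

Keep the box and lock its answer. Then show every respondent a short description of each method, requiring a yes or no for the same month. Define the modern and traditional categories beforehand.

Calculate the weighted changes in the shares using only modern methods (ΔM), only traditional methods (ΔT) and both (ΔC). Modern prevalence rises by ΔM + ΔC. Traditional prevalence rises by ΔT if only a woman's most effective method counts, and by ΔT + ΔC if all her methods count. Report both in percentage points. Expect modern gains to lead under the first rule and possibly to rival traditional gains under the second.

The evidence is mixed across research groups, and gains on a phone may differ. Test the screens on a subsample, requesting insertion and injection dates to help detect mistaken taps.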